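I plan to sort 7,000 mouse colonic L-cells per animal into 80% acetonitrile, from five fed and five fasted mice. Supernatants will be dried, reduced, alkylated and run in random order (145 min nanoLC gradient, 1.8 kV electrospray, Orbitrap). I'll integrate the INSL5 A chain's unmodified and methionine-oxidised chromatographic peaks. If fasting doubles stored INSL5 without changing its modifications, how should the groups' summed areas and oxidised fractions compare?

The fasted group should have about twice the summed peak area of the fed group, and the oxidised fractions should be about the same, with some scatter between animals.

You are sorting equal numbers of cells, so doubling the store per cell doubles the A chain injected. Within the linear range, both peaks double and their ratio is unchanged. This holds even if the two forms ionise with somewhat different efficiencies.

Electrospray can itself oxidise methionine, but that happens after the column. Any product formed there appears at the retention time of the unmodified peptide, whereas sulfoxide already in the sample is more polar and normally elutes earlier. A 145 min gradient should separate them, so integrating the distinct oxidised peak excludes the source product. Any loss from the unmodified peak should be small at 1.8 kV, and random run order spreads it across both groups. Oxidation during drying is likewise shared, so it contributes to the measured fraction without creating a difference between fed and fasted mice.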